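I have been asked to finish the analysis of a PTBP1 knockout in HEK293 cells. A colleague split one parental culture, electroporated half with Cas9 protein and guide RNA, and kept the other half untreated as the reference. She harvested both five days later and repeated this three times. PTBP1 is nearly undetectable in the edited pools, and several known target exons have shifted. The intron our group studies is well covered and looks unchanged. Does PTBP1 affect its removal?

My first job is to establish whether the reference represents normal PTBP1 expression. A clone that has been through Cas9 selection can carry much less protein than its parent, hiding all but the most sensitive targets. Here the reference is the parental culture itself, so that concern does not arise, and the loss was acute.

I will calculate spliced/(spliced + unspliced) for the intron and compare the groups as usual. If the fractions agree, with known targets responding, I will report that PTBP1 has little influence on this intron under these conditions.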